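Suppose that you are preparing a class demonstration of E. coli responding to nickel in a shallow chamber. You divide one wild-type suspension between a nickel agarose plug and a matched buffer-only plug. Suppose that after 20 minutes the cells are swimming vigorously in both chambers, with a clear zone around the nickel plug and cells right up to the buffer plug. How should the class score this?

1. Note that the cells swim. The misleading gap beside agarose plugs occurs with non-swimming ∆fliC cells in shallow chambers, whereas these cells remain motile.
2. Take the buffer chamber as the baseline. The same suspension reaches that plug, which ties the clearing to nickel.
3. Count cells in matching bands from each gel edge, and divide nickel counts by buffer counts. Values below one measure depletion.
4. Score the clear zone as repulsion in the usual way, and record its width and the imaging time.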